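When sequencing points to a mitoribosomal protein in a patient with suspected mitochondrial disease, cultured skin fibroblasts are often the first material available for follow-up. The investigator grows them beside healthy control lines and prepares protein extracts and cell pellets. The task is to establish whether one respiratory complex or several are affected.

Most investigators begin with an antibody cocktail and read one band per complex. However, the complex IV marker MT-CO2, although mtDNA-encoded, can appear normal despite real deficiency and severe disease. Low NDUFB8 alone may therefore conceal a combined defect. How often this happens is unknown, so always blot nuclear-encoded COX4 separately and measure enzyme activity. Activity below the reference range establishes deficiency, whereas sparing requires normal activity and several normal subunits. Until then, complex IV is undetermined, and preserved MT-CO2 is no argument against the variant.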